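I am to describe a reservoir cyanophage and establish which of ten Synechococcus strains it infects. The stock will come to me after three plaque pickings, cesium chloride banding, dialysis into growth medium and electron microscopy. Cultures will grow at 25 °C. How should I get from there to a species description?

Leftover cesium might harm the cultures, but dialysis deals with that.

What bothers me is that singleness will be judged by where things settle and how they look. Different objects that match in those respects pass as one. On DNA gels, folded but intact strands can run alongside shorter cut ones and be mistaken for them. My band could similarly hold two phages, and I might pool their hosts under one name.

Picking doesn't guarantee otherwise. Distinct phages of identical appearance can survive three rounds and banding together, then reappear in single plaques. Nobody knows why or how often.

So I'll sequence nuclease-treated particles from the assay stock, assemble de novo, and examine every viral contig. If several genomes emerge, I'll run PCR specific to each on fresh single-plaque lysates and resequence any with only one marker. Until the contents are settled, my table will say "hosts of the stock".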